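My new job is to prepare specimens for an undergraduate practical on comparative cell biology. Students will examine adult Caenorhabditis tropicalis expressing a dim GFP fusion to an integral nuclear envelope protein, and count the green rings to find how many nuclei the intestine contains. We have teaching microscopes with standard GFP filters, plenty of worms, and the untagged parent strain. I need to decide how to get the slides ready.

Anesthetized worms would be simplest, but their glowing gut granules would hide the rings. In C. elegans, plain 95°C water removes almost all that fluorescence, while membrane-anchored GFP usually stays put and bright. I'll add a milliliter to washed, levamisole-free adults, try exposures from seconds to a minute, and cool immediately. Transfer to this species is unproven, so I'll photograph tagged and untagged animals, heated and alive, at equal settings. Students should expect an artificially rounded lumen. I won't substitute nucleoplasmic GFP, which, like soluble, peripheral membrane and mitochondrial markers, survives poorly.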